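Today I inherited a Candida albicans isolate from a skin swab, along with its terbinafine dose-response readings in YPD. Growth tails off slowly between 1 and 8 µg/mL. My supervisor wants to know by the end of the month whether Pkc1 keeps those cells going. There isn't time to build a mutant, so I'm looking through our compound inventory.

I'll take staurosporine. Cercosporamide tempts me with its selectivity, but it can miss the effect with terbinafine and reportedly even rescues hypersensitive mutants. Its record with fluconazole doesn't help, because each partner drug needs its own compatibility check, even within one pathway.

I'll compare terbinafine curves with and without the highest staurosporine dose sparing about 90% of growth, normalizing each to its terbinafine-free control. The evidence behind this choice is slim, so I'll watch for protection in my own wells. Sensitization would point toward Pkc1, though other kinases could contribute.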